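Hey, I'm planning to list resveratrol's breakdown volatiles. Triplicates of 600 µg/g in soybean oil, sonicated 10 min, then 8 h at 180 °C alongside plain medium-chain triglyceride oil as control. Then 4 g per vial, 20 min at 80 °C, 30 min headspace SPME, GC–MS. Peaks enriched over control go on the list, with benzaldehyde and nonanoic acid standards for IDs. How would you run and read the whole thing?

Let's put the two vials side by side. One holds about 2.4 mg of resveratrol in 4 g of highly unsaturated soybean oil. The other holds saturated medium-chain triglycerides, which oxidise far less readily. We have changed both the additive and the oil, and the oil outweighs the additive about 1,700 to one.

After eight hours at 180 °C, soybean oil will produce abundant hexanal, heptenal, nonanal, decadienals, 2-pentylfuran and acids. Converting just 0.1% of it gives 4 mg of products, more than all our resveratrol. Nearly all those peaks will be enriched over the control. Nonanoic acid is a clear example: oleate cleavage gives nonanal, which oxidises to the acid, whereas resveratrol has no saturated nine-carbon chain to supply it. Benzaldehyde is ambiguous, because heated oil can produce it and resveratrol's rings are both hydroxylated. Standards would confirm the identities but tell us nothing about origin.

We could also miss the real products. Cleaving the central double bond should give 4-hydroxybenzaldehyde and 3,5-dihydroxybenzaldehyde, which will barely enter the headspace at 80 °C and must compete with oil volatiles for the fibre.

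As planned, then, our list would mostly describe soybean oil oxidation. We should use the same batch of soybean oil without resveratrol as the control, matching sonication, heating and air exposure, and include unheated samples and an internal standard. We should also heat medium-chain oil with and without resveratrol for a cleaner background. We would shortlist peaks that rise with resveratrol dose in both oils and make structural sense, then look for the phenolic products by solvent extraction with LC–MS or silylation GC–MS. Because resveratrol itself alters lipid oxidation, firm attribution needs carbon-13-labelled resveratrol. Nonanoic acid stays off the list, and benzaldehyde goes on only if it carries the label.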